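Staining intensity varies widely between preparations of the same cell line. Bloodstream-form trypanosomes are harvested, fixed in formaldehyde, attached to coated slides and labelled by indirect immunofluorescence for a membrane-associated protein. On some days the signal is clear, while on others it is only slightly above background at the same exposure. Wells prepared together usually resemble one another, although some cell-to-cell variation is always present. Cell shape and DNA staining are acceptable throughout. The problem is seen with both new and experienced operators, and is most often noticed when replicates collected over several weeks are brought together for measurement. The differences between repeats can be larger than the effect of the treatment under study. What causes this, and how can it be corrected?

The likeliest cause is variation in fixation, particularly its temperature if your epitope lies beneath the VSG coat. Wells prepared together agree, which points to a step shared by the batch. Such epitopes can stain clearly after fixation at 0°C but fade with warmer fixation, probably because mobile VSG becomes cross-linked over them. Differences in how far the cells have cooled can therefore alter the signal while shape and DNA staining look fine.

In order of priority, I would control the following:

- Fixation varies with temperature, time and reagent age. Dilute cells with five volumes of ice-cold buffer, pellet at 4°C and wash cold to remove serum. Use single-use aliquots of methanol-free formaldehyde, adding an equal volume of ice-cold double-strength fixative. Start with 3% final for 10 minutes at 0°C, then quench with 100 mM glycine and wash cold before attachment. Time spent spinning or settling in fixative is an easily missed variable.
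- Culture and harvest conditions change the protein itself. Collect at a consistent density below about 1 million cells per ml, wash in buffer containing glucose, and fix promptly.
- Permeabilisation, drying and storage change antibody access. Time any detergent step, prevent accidental drying, and keep the interval before staining constant.
- Antibodies and illumination drift. Use aliquots from one lot, and image stable fluorescent beads each session, since equal exposure does not guarantee equal light.

Not every target is sensitive to temperature. To find the cause quickly, split one harvest and bring portions to 0, 20 and 37°C before fixing at those temperatures. Fix others for 5, 15 and 45 minutes at one temperature, then stain and image together. If this reproduces your range of intensities, fixation is probably responsible. If not, stain identically fixed cells from several harvests together. Differences that persist implicate culture, harvest or storage, and a western blot will show whether protein abundance differs. Differences that vanish implicate staining or imaging. If formaldehyde remains temperamental, try methanol at -20°C for 10 minutes.

Always process treated and untreated cells side by side, ideally on one slide. Measure background-subtracted intensity in about 100 cells per condition and compare within each preparation, using at least three independent preparations as your replicates. This paired analysis may also rescue existing runs that have matched controls and signal clearly above background.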